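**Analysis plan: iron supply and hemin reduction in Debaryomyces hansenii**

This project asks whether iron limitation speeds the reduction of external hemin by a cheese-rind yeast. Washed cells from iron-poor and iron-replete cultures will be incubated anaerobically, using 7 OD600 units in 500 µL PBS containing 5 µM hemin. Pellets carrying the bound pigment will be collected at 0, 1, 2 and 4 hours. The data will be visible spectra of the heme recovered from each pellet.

**Eligible samples.** We will analyze only pellets extracted for 1–2 minutes in 600 µL of 10% pyridine, 0.2 M NaOH, and immediately centrifuged. Conventional 40% pyridine inflates the ferrous signal, probably through lysis. No established correction exists, and unequal fragility could mimic an iron effect.

**Readings.** Once cell-free, 500 µL extract will receive 125 µL PBS and 375 µL of 40% pyridine, 0.2 M NaOH, reaching 20%. Handling will be anaerobic and ferricyanide-free. A sealed 900 µL portion will be scanned four times within 15 minutes, then again after adding 10 µL of 0.5 M dithionite in 0.5 M NaOH.

**Outcome.** We will regress percent reduced (100 × corrected A557 before/after dithionite) on time and compare slopes. Intercepts will be fitted freely, since some heme can appear reduced from the outset.

**Validation.** The extraction conditions have little supporting evidence, so a pilot will test 10%, 20% and 40% under both iron regimes. We will amend the concentration if 10% lacks stability or adequate recovery. Stable scans will not be taken to exclude rapid reduction during extraction.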